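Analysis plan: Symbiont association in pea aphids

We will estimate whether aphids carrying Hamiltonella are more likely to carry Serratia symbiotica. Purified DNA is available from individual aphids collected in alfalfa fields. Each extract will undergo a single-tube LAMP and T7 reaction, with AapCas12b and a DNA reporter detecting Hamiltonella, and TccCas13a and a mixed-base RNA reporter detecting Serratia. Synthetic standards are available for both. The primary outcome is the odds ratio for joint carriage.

Channel independence will be established before any aphid is scored. Activated AapCas12b can cleave mixed-base RNA, which would turn Hamiltonella-only aphids into apparent double carriers and inflate the odds ratio. No-template controls cannot expose this error.

Because the interference appears in some laboratories and not others, we will run abundant Hamiltonella standard alone in the complete reaction. If the RNA channel matches the no-target baseline, the assay will be retained.

If it rises, and still does so without Cas13a, Serratia will be reassigned to HheCas13a with poly(U), which AapCas12b spares. Adoption will require a usable one-pot signal after primer and guide screening. Otherwise, detection will use separate tubes. TccCas13a will be eligible only as an internal control in the shared tube.

The final assay will be checked with neither, each and both standards, including trace Serratia in excess Hamiltonella. Signals will be background-subtracted and divided by each channel's corrected maximum. Only once Hamiltonella alone leaves the Serratia channel at baseline will we score aphids and calculate the odds ratio as (both × neither) / (Hamiltonella only × Serratia only).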